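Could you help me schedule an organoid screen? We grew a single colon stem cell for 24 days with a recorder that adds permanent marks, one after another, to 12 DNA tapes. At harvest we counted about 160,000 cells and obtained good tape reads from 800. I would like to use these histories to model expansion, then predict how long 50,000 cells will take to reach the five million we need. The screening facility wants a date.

Your waiting time is ln(100)/r, where r is net growth per day, so the booking depends on how you date the lineage tree.

The tempting route is to cluster cells by UPGMA, freeze that topology, and re-estimate its branch lengths with an editing model. Avoid it. It can more than double r, which would halve your predicted wait. A likely but untested reason is that wrongly grouped cells force nearly unedited ancestors, pushing divisions toward the start.

1. Infer topology and times together, for example with SciPhy in BEAST 2. Give each tape its own editing rate, allow unequal insertion probabilities, and use a birth-death-sampling model with the origin at 24 days. Budget roughly two weeks. A random subsample should run faster, with less precision.
2. If that is too costly, build UPGMA from distances that respect edit order and multiply every branch by 24 divided by the root height. Fit the growth model with those times fixed. Its interval will omit tree uncertainty, and its dates may run early.
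3. Estimate the sampling fraction, then repeat with it fixed at 800/160,000 = 0.005 for comparison. Fixing it can bias growth, possibly because recovery and filtering are uneven, so treat the estimate as an effective parameter.
4. Report r as birth minus death, with its interval. Birth, death and sampling cannot all be separated.
5. Compare exp(24r) with 160,000 and ln(2)/r with your usual doubling time, even if you allow growth to vary over time.
6. Convert each posterior draw into ln(100)/r and book toward the late end, assuming the same growth continues.

The evidence on these growth errors is thin, so the checks in step 5 matter. Also inspect tape filling, because early saturation or changing editing rates can undermine rescaling.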